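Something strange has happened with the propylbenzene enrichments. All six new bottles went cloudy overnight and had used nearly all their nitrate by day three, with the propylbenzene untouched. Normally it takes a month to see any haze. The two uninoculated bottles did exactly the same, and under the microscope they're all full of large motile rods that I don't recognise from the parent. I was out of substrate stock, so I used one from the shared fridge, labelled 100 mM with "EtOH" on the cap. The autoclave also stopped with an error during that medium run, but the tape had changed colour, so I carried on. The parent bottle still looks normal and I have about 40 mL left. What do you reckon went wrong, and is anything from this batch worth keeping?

Almost certainly the stock was made up in ethanol, and a contaminant grew on it, most likely one that survived the failed autoclave run. Dosing to 1 mM from that stock adds 1% ethanol, about 170 mM, which is ample to exhaust the nitrate without touching the propylbenzene. Growth in the uninoculated bottles shows that the rods didn't need to come from your parent.

Large motile rods would fit a spore former such as Bacillus, and tape only shows that it got hot, not that the cycle finished. A contaminated stock or other addition is the next possibility.

I'd discard all eight bottles and the remaining medium, saving only a sample for microscopy. Then I'd do the following.

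1. Protect the parent. Keep it under its usual conditions, check its nitrate and substrate, and give it nothing from this batch.
2. Report the autoclave error, check the log and resterilise everything else from that load. Use a verified machine for at least 20 minutes at 121 °C, and longer for large volumes.
3. Ask the stock's owner what is in it, and make your own without ethanol. Add propylbenzene neat by glass syringe, or at about 2% in sterile, anoxic heptamethylnonane to limit toxicity.
4. Hold the new medium for three to five days before inoculating. Spike a spare bottle with sterile acetate or yeast extract, since contaminants can stay invisible without food.
5. Start two or three bottles at 10%, plus an uninoculated control, using no more than half the parent. Freeze a few millilitres anoxically in 15% glycerol at minus 80 °C.

To locate the contamination, incubate old medium with sterile ethanol, and properly sterilised medium with the borrowed stock, before discarding them. Growth in the first implicates the medium, and growth in the second implicates the stock.

If the parent is all that survives, you have lost little. Expect the usual month before any haze.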